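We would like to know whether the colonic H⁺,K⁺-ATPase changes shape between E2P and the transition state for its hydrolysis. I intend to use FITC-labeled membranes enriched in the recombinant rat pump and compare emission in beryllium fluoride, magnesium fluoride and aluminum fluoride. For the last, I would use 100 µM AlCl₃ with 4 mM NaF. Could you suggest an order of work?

Begin by finding out whether the aluminum signal reports conformation, since your conclusion rests on it. With the FITC-labeled stomach pump, 1 mM AlCl₃ and 4 mM NaF cause a large loss of emission that there is good reason to distrust. The other analogs and real E2P move it by only about 7–8%. You have another pump and a tenth as much aluminum, so you might escape the problem, but you should not assume so.

First, divide your labeled membranes and denature one portion. Prepare free dye as a third sample. Add your working mixture to each, keeping the final pH and added volume identical, and follow them for the full length of a planned recording.

Second, inspect both controls, and regard a loss beyond dilution in either as interference. If the mixture reacts directly with fluorescein, the free dye might reveal it, whereas if it alters the label's surroundings, you could see it only in membranes.

Third, vary the aluminum concentration around 100 µM and measure both emission and inhibition in the native preparation. Then compare how quickly the two develop. FITC obstructs the ATP site, so use p-nitrophenyl phosphate for the activity measurements. You need agreement in both dose and timing. A single fully inhibited sample would tell you little, as the labeled stomach pump passes that test too.

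Fourth, build the rest of the comparison. Suitable starting mixtures are 1 mM BeSO₄, 4 mM NaF and 1 mM MgCl₂ for beryllium fluoride, and 5 mM MgCl₂ with 10 mM NaF for magnesium fluoride. Add a true E2P sample, using 5 mM MgCl₂ and 5 mM phosphate, as their reference.

Finally, interpret the aluminum trace only if the controls hold level and the signal keeps pace with inhibition. Failing that, drop it and pursue the transition state structurally. Spend your first batch of membranes on these checks.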